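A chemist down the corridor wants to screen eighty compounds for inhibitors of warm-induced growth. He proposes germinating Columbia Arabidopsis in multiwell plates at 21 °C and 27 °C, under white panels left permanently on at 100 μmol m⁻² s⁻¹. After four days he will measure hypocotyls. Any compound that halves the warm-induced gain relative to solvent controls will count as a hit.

This screen leaves an inhibitor almost nothing to inhibit. Bright constant light, acting largely through the photoreceptor CRY1, already holds the gain to around 20% when warming begins at germination. A hit would mean distinguishing a 10% gain from a 20% gain in short seedlings. At 10 μmol m⁻² s⁻¹, the untreated gain is around 150%, and losing half would be much easier to see.

Before using any compounds, he should set up solvent-only wells at both temperatures, at his current intensity and at 10. That will show how large the response is with his panels and plates. For each intensity, he should subtract the cool mean from the warm mean, divide by the cool mean and multiply by 100. He should also keep the raw lengths throughout, since a compound that changes cool growth changes the percentage too.

His hits will apply to the lighting and schedule he screens under. Unless the bright wells show a strong response, he should run the library at 10.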